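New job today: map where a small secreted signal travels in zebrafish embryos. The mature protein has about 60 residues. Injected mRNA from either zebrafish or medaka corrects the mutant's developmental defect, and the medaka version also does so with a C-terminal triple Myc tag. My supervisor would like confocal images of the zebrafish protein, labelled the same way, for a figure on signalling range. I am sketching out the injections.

Orthologs that replace each other functionally can respond in opposite ways to an identical tag. Rescue tells me that activity is conserved, while room for extra residues depends on surfaces and termini that may have drifted. My zebrafish fusion is thus untested, and it could fill the expected extracellular spaces while doing nothing. Evidence on how often this happens is thin, so I must find out by rescue.

Before measuring any range, I will prepare four tagged mRNAs: the requested one, one with a single Myc, one with the tag at the mature N terminus, and the working medaka fusion. I will inject matched doses and score correction quantitatively against wild type, uninjected mutants and mutants given untagged mRNA. I will also verify size and secretion. Repeated failure with intact, secreted protein means redesigning, since more embryos cannot repair it.

If every zebrafish design fails, the figure will show the medaka fusion, explicitly as a stand-in. I will check its compartment by blotting wild-type fractions for the untagged zebrafish protein, with fraction markers and a lysis control.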